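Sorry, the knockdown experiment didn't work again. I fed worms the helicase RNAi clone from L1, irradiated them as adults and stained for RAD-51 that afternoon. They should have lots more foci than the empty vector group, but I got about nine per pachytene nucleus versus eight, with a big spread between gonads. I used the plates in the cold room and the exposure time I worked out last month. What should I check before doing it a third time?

Check that the RNAi is working first. My best bet is weak knockdown from the stored plates, since IPTG and ampicillin deteriorate, and that would explain both the small difference and the spread.

1. Test the plates. Feed dpy-13 or unc-22 on old and fresh plates side by side, plus pos-1, which should give nearly all dead embryos and confirms germline RNAi. Pour fresh ones with 1 mM IPTG and 25 to 50 micrograms per ml carbenicillin, and use them within about two weeks.

2. Verify the clone. Restreak on ampicillin and tetracycline, sequence the insert, and seed from a fresh culture grown without tetracycline. Library wells sometimes hold the wrong clone.

3. Reconsider the timing. A few hours after irradiation, both groups are still repairing breaks. If the helicase helps clear RAD-51, the difference may only appear once controls have repaired, so compare about 4, 24 and 48 hours.

4. Confirm the dose. Eight foci is modest for irradiated controls. Convert your time to Gy and check that the shelf and settings match last month's. If you worked it out from breaks per Gy, it may be too low, since induced foci can number only a third of the predicted breaks. Yields vary between labs, so check yours in mid pachytene an hour after 0, 10 and 30 Gy, and choose from those counts. Unirradiated worms will show how many foci you are actually inducing. If there is still little increase, try 50 to 75 Gy.

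5. Tighten the scoring. Counts change considerably across pachytene, so rescore your existing images blind in matched zones, comparing gonad means. Next time, pick L4s together and score about ten gonads per group.

I would run the plate test, sequencing and dose check now, and hold the third attempt until all pass. Then run both RNAi groups with and without irradiation, with pos-1 alongside, saving some worms for qPCR of the helicase.

If knockdown is still weak, feed for a second generation, provided the worms stay fertile, or move to a mutant or germline degron. If knockdown is good and the time courses still match, the helicase may simply not affect RAD-51 counts under these conditions.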